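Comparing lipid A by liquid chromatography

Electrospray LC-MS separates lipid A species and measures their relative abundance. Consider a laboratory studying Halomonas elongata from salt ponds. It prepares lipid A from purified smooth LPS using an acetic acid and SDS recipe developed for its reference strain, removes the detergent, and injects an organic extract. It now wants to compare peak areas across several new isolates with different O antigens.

The unfamiliar O antigens hint that the cores may differ too. Some strains resist hydrolysis, though nobody knows how many, and their uncleaved LPS never appears among the lipid A peaks.

Before comparing areas, verify on a silver-stained gel that each treated ladder is fainter than tenfold-diluted starting material. Otherwise, increase acetic acid and SDS from 1% to 2%, then 4%, sampling hourly for four hours at 100°C. Adopt the gentlest effective conditions. Corroborate escalated profiles using independently prepared LPS heated in 1 M acetic acid at 100°C for 1.5 to 4 hours.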